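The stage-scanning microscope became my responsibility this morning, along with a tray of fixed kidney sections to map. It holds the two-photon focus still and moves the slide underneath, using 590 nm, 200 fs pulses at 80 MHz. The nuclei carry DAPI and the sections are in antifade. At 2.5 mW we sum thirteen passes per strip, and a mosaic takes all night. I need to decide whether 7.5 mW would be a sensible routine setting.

I should not assume cubic bleaching, which would predict 27 times faster fading. Mounted DAPI under this excitation has a bleaching exponent between 1 and 2, so each pass should bleach 3–9 times more. Signal grows roughly as power^1.7, so about two passes could replace thirteen, leaving total bleaching similar, at 0.5–1.4 times today's. The evidence is thin, and saturation near 7 mW could worsen the trade. I will scan fresh strips at three powers, divide each fading rate per pass by its signal per pass, and adopt the fastest setting with an acceptable ratio.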